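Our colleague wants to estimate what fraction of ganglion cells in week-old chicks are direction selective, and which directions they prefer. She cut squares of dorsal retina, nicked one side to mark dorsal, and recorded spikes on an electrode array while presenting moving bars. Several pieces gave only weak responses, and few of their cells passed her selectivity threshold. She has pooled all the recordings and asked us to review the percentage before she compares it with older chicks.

Spike counts from chick retina depend on the whole piece escaping spreading depression, a wave of depolarisation that corners and nicks tend to start. Suppressed cells can fail a selectivity test, so her percentage may reflect the dissection. She should repeat the recordings with smooth, rounded pieces from areas that never folded, accepting smaller pieces and sketching the dorsal direction instead of nicking it. Weak responses alone do not prove that waves occurred. She should watch for a moving milky front and confirm stable flash responses before counting cells or comparing ages.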